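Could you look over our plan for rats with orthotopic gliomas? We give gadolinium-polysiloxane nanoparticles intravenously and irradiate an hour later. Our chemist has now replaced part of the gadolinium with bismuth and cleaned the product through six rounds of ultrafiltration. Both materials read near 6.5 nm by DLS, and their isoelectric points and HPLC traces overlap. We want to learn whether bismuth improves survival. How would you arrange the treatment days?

The customary move is to keep the one-hour delay because the quality checks agree, but those checks do not establish equal circulation times. Ultrafiltration may strip out the smallest particles, and DLS, which weights by diameter to the sixth power, barely notices. Around 6–8 nm, an extra nanometer or two could delay renal clearance by hours, so you might amplify the dose to healthy brain.

First, run both materials side by side by Taylor dispersion with ICP-MS detection, fitting Gaussians to separate particles from fragments. Calculate D = r²t/(24σ²) from capillary radius, mean elution time and temporal variance. Diameter is kT/(3πηD), where kT is thermal energy and η is viscosity.

Next, even if sizes agree, give each at treatment dose and sample at least three rats at 1, 4 and 24 hours and 7 days. Measure both metals in blood, tumor, normal brain, kidney, liver and spleen. Irradiate once blood and brain levels have dropped while tumor content stays high. This measurement matters most, since the size explanation is unproven and rests on limited mouse work.

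If the delays differ, include groups with identical timing before attributing any survival gain to bismuth.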